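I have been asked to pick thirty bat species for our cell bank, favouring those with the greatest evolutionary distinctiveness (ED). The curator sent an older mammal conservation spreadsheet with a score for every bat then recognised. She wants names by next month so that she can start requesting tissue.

Before sorting anything, I must separate scores calculated from a tree from those imputed for absent species. The first kind may be fine despite gaps in sampling. The second depends on the recipe. Earlier mammal EDGE lists shared out relatives' existing ED, which can remove a third to a half of the true value, so deserving bats could sit far below thirtieth place. Genus or family means would instead add around 40%, and even a well-centred hybrid can misjudge individual species.

I'll take the best dated bat phylogeny, keep its topology, and sample complete trees with missing species placed within their genera or families. For each bat, I'll sum branch length divided by descendant count from root to tip, then rank the medians across trees. Reports on the biases disagree, so I'll check median log(old/new) for each kind of score.

If time runs out, I'll assess imputed bats separately. Any whose split from its closest living relative exceeds the cutoff ED earns a place. Without evidence either way, I'll mark it unresolved.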